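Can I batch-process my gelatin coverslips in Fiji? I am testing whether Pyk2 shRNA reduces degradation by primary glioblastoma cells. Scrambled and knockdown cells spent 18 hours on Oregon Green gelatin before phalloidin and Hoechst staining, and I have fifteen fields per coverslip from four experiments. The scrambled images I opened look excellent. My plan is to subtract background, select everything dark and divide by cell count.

Open the raw knockdown images first. Glioblastoma cells depleted of Pyk2 can fold and tear a coating that looks perfect under scrambled cells. Real digestion may cover only a few tenths of a percent of the field per cell, so one modest tear can rival a whole field's signal and erase or reverse your effect.

Have someone hide the labels, then examine every gelatin image with its phalloidin channel. Look for sharply bounded holes next to bright, crumpled material, particularly beside cells with heavy stress fibers. Draw around those holes and folds, and keep them out of both background estimation and your dark-pixel selection.

Now you can run the batch with a single threshold chosen from intact gelatin and obvious digestion. For each coverslip, divide digested area by the nuclei in the regions you kept. Report torn area, the proportion of cells dropped, results with and without exclusion, and the percentage of cells with invadopodia.

The evidence for tearing is only qualitative, so test uncertain holes by repeating with GM6001, which should largely remove digestion while tears remain. If you cannot distinguish them, call that condition unquantifiable.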